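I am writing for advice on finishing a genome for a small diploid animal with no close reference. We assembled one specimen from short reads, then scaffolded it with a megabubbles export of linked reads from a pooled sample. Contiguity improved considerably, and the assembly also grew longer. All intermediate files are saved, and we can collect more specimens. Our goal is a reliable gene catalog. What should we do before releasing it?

Most people would annotate immediately, trusting scaffolding to have only arranged their contigs. Your guide, however, carries multiple haplotypes, and the added length may be repeated alleles. Run BUSCO on both inputs and the product, anticipating false duplication in many or most of the product's complete genes.

If confirmed, sequence a single specimen and rebuild around just one of its pseudohap2 sequences sets. Before trusting that replacement, test for residual duplicate BUSCOs, half-coverage regions and excess length against a k-mer estimate from that specimen. Clear any haplotigs with Purge Haplotigs, retest, and only then scaffold and annotate.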